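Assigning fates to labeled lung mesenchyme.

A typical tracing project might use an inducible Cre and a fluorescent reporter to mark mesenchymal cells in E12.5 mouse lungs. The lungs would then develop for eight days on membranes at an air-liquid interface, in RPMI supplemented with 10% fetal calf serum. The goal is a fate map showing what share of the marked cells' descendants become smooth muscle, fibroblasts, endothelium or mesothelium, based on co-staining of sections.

The usual first move is to count overlap between the reporter and one standard marker per fate. Here that could exclude a real fate or suggest a false one. WT1, ALDH1A2 and KDR do not reproduce their in vivo patterns in such explants, including controls, although the supporting images have not been quantified. ACTA2, TAGLN, EMCN and POSTN look much as they do in the embryo.

Establish the panel before counting. Grow several independent control explants for eight days, and process them identically to uncultured lungs from E14.5 and from about the same total age. Stain all candidates in one run and score blind. Failure at E14.5 calls for troubleshooting the stain, while a change shared by explants and older lungs suggests age. Assign fates only with markers that label their expected structures in both cultured and uncultured tissue.

Expect to rely on EMCN for endothelium, and possibly to have no mesothelial marker. If mesothelium cannot be identified reliably in control explants, report that fate as unassessed and trace it in uncultured lungs.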